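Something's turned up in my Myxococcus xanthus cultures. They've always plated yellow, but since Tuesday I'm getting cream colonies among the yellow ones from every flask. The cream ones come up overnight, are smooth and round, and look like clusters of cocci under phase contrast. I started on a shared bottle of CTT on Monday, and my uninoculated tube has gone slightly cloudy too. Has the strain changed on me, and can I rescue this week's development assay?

Your strain is almost certainly unchanged. Overnight colonies of clustered cocci and a cloudy blank point to contaminated CTT, probably with staphylococci. I'd restart the assay, since contaminants distort development.

1. Pull the bottle, warn its other users, and autoclave the affected cultures.
2. Make fresh CTT, keep your own aliquots, and incubate a blank overnight. If that clouds, check your additives and glassware.
3. Streak from frozen stock and allow three to five days at 32°C.
4. Grow to mid-log and check for uniform rods before spotting.

Your best chance this week is a clean plate from before Monday, which could provide a liquid culture in one or two days. Otherwise, plan for next week.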